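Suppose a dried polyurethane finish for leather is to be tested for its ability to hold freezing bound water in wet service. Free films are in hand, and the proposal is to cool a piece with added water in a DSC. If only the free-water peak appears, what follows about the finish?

A freezing bound peak requires both a film able to hold such water and enough contact time. Its absence therefore cannot prove inability. Surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C lack it when freshly wetted, yet show it near −45 °C after a week's immersion.

Polyurethane may differ, so isolate time as the variable. Cool a week-soaked piece and a matched, freshly wetted one to −60 °C, using one program and similar total water. A smaller or absent cold peak after fresh wetting means preparation matters. Base your answer on the soaked piece, naming its immersion time.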